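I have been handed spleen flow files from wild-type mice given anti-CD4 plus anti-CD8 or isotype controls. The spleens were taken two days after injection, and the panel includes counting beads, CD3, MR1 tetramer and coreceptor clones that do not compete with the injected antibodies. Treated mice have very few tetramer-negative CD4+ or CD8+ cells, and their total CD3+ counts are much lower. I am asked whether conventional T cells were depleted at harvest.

I will calculate depletion directly as 100 × (1 − treated count / control count), using mean absolute counts for each conventional subset.

I would hesitate to predict lasting loss in a MAIT graft expanding in Rag2−/−γC−/− hosts, where brief early treatment leaves the eventual subsets largely intact despite their coreceptors. But these are conventional cells counted two days after dosing, with no intervening weeks of expansion. The noncompeting stains and reduced CD3+ counts also exclude simple masking. I can report ordinary depletion at harvest.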